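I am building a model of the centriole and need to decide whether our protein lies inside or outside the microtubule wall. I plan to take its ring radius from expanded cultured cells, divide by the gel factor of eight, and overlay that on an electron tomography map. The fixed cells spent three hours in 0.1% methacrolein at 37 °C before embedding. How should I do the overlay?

An overlay made now could put an outer protein inside the wall. After such lengthy anchoring, centrioles enlarge only about five times, so your radii would be roughly 40% short.

Repeat the preparation with 7–10 minutes of methacrolein, followed straight away by PBS washes. Twenty minutes is already too long. Co-stain tubulin and, because the timing is only lightly supported, test it on about 20 end-on centrioles. Divide their mean tubulin diameter by an independent native value for that label. Once this agrees with the gel factor, scale your protein's radius and align the ring centres.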